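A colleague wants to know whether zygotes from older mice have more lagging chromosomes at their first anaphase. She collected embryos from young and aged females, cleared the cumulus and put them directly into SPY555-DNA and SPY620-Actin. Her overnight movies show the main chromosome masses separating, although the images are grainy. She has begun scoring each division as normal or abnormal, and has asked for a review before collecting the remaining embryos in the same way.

Mouse zygotes are reported to stain far more brightly with these dyes once the zona pellucida has been removed, even though the zona is porous and the dyes are small. Her embryos kept theirs. A single lagging chromosome gives much less signal than a whole chromosome mass, so a division scored as normal may simply be one where the laggard was too faint to see. Turning up the laser or adding dye is a poor first remedy, since both can perturb the division she is scoring.

She should change the preparation for both age groups, using these working values.

1. Treat cumulus-free zygotes with acid Tyrode's a few at a time, watching throughout and recovering them as soon as the zona has gone.
2. Pass them immediately through several drops of KSOM, handling the fragile, sticky cells gently.
3. Give them 1.5 hours at 37°C under humidified 5% CO₂ in 500 µL KSOM containing 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin, with no oil on top.
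4. Wash them into medium holding 1:1,500 of each dye, move them to the chamber in it, and overlay mineral oil last.

Her old exposures should not carry over. They may saturate the brighter chromosomes, obscure a nearby laggard and deliver needless light. She needs a fresh pilot on zona-free zygotes, with headroom at metaphase.

Only one laboratory's qualitative observation supports the benefit, so that pilot should include intact siblings stained in parallel. At matched, unsaturated settings, the gain per channel is (zona-free signal − background) / (intact signal − background). She should also check mitotic timing and cleavage against unstained embryos, both intact and zona-free, to distinguish acid injury from dye or light toxicity.

The existing movies should stay out of the pooled error rates, because a difference in how easily laggards are seen could pass for an effect of age.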